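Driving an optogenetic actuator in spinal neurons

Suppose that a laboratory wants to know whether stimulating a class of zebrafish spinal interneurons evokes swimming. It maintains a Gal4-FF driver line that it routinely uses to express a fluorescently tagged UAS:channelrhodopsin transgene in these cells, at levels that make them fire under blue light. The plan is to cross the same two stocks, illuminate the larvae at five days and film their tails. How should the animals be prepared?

The animals should come from the usual cross. The choice between Gal4 variants becomes a serious concern when new lines are sought with a Tol2 trap in which Gal4 has no start codon and is made as a fusion to the trapped protein. With a 14xUAS reporter, such a screen recovers far fewer lines with Gal4-FF than with Gal4-VP16, and insufficient reporter activation is the likeliest explanation.

Here the driver already activates the intended transgene in the intended neurons, strongly enough to make them fire. No new trap events have to be detected, so replacing the activator would cost generations of breeding and solve nothing.

Cross the stocks and sort the larvae by the fluorescent tag, confirming the expected spinal pattern. Keep siblings without channelrhodopsin expression as controls, since blue light can itself provoke movement. Give both groups identical light pulses, score the films blind to group, and compare the proportion of trials that evoke swimming, treating each larva as a replicate. The laboratory should keep its Gal4-FF driver.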